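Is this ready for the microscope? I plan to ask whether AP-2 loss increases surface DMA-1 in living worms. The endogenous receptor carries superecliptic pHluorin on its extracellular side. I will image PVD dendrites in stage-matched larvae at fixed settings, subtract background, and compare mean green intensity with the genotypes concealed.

**Best answer:** Whenever a label accompanies its carrier out of the compartment of interest, ask whether it keeps signalling. In PET, metal from dead tracked cells remains radioactive and makes bone look colonized. Similarly, continuously secreted GFP nanobody enters neurons with DMA-1 and probably stays bright enough to dominate the image. AP-2 loss dims that reporter, so its brightness cannot be taken as surface abundance.

The trouble requires fluorescence that survives internalization. Your pHluorin is designed to go nearly dark at endosomal pH, so receptor drops out of the measurement as its vesicle acidifies, and no bright endosomal store accumulates. Go ahead with the comparison, and interpret brighter dendrites in the ordinary way, as evidence of more surface DMA-1.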